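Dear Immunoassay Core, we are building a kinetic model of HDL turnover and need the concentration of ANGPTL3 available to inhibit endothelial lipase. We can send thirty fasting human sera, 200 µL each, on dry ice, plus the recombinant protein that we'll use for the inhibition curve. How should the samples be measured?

Your model needs one functional form, and a measurement that also admits other forms will exaggerate it. Microbiologists meet this when scoring bacterial injection by the protein that survives an external protease: protein within engulfed bacteria survives too.

Your uninvited contributor is full-length monomer, which predominates in serum and appears inactive, whereas your recombinant protein should be mostly active trimer. An ordinary two-epitope sandwich counts both, so the model would assume too much inhibition.

We suggest capturing and detecting with the same N-terminal monoclonal, which requires an oligomer. Please send extra pooled serum for size fractionation. We should see one early peak that grows with added wild-type trimer but hardly responds to the monomeric mutant L124A. Use the resulting trimer concentrations as your input, treating predicted inhibition in vivo as unvalidated.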